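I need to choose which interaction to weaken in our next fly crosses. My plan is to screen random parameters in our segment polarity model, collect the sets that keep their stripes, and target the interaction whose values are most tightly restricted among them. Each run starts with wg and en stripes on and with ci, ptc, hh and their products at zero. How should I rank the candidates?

Fix the starting state before ranking anything. Embryos already express ci and ptc, and zeroing them lets WG activate en before the repressor CN accumulates. You may lose most workable sets, so your ranking could reflect an artificial race.

For each parameter set, use a root finder to solve the one-cell steady state of ci, CI, CN, ptc and PTC with EN and HH at zero. Start every cell outside the en stripe at those values, seed the stripes as before, and rerun. Rank from these successes, checking which candidates change places between starts.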